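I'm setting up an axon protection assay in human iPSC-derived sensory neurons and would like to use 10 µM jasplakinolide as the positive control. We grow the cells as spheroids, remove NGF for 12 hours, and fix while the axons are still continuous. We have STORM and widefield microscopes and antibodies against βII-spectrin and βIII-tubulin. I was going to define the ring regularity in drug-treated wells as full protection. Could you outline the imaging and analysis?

Your positive control could score well on regularity while losing spectrin, so give it a coverage score too. In mouse sensory cultures, this concentration maintains the repeat along most of the axon but strips spectrin from some stretches. NGF removal by itself disrupts the repeat and spares coverage. Skipping the bare stretches would flatter your control, and averaging them in would make absence look like disorder.

Begin with four time-matched groups: fed with vehicle, fed with drug, deprived with vehicle, and deprived with drug. The second is essential, since the depletion is known from a single culture system and dose, and human cells may differ.

Pick isolated axons with the spectrin channel hidden, and never reject one afterward for patchy staining. Work distally, as there are indications that healthy proximal axons have weak periodicity. The mouse limits are a width under 700 nm and a position between roughly 3 mm from the cell bodies and 40 µm from the tip. Establish your own zone in fed vehicle wells.

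For coverage, convert both widefield channels to binary masks, skeletonize tubulin without breaks, align the channels, and exclude off-axon spectrin. Divide the centerline length carrying spectrin by the whole centerline length. Apply a single background-based threshold, then vary it to make sure the groups keep their order. Accept a gap only where tubulin runs through it in sharp focus.

For regularity, make axial STORM histograms with 10 nm bins. Autocorrelate adjoining 1,900 nm windows, average each axon's curves, and take the peak near 190 nm minus the trough near 95 nm. Record your rule for empty windows and see whether reversing it alters the answer.

Finally, define full protection as matching fed vehicle wells on both scores. Losing only regularity indicates disassembly in place, and losing only coverage indicates an ordered but incomplete lattice. If the drug causes gaps, try a dose series, without assuming that 1 µM avoids them. Keep your early fixation, because later proteolysis can also produce gaps.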